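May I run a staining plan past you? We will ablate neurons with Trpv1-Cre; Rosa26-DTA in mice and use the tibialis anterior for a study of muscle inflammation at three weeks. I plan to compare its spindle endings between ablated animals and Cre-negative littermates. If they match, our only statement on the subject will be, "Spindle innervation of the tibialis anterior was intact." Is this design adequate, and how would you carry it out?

Your design is adequate. Trouble with this driver arises when leg muscles and lumbar counts are used to say that proprioceptors in general are spared. Trpv1-Cre recombines in a subset that serves back muscles and contacts the median motor column, so that broader statement needs a reporter map and an examination of the trunk. Your sentence concerns one muscle, and you will examine that muscle directly. Whatever happens to back proprioceptors cannot make it wrong.

I would do the work as follows.

1. Take ablated mice and Cre-negative littermates at three weeks, drawing on several litters and balancing the sexes. Have a colleague code the samples so that you score them blind.

2. Confirm that the ablation worked, for example by checking for loss of TRPV1 staining in lumbar ganglia. Intact spindles mean little if the intended neurons are still present.

3. Dissect the whole tibialis anterior from the same side of each mouse. Fix and process both genotypes together.

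4. Cut serial longitudinal sections through the entire muscle, because spindles are unevenly distributed. Stain for VGLUT1 to show sensory terminals and for neurofilament to show their axons.

5. Identify spindles by their capsules and intrafusal fibers, so that you can also recognize any that lack an ending. Follow each through neighboring sections to avoid counting it twice.

6. Record the number of spindles per muscle, the fraction with an annulospiral ending, and whether those endings are continuous or fragmented. Keep the imaging settings the same throughout.

7. Compare the genotypes with the mouse as the unit of analysis, and report each difference with its confidence interval.

You don't need erector spinae, thoracic ganglia or spinal cord for this claim. Go ahead with the tibialis anterior comparison, and if the groups match, publish the sentence as you have written it.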